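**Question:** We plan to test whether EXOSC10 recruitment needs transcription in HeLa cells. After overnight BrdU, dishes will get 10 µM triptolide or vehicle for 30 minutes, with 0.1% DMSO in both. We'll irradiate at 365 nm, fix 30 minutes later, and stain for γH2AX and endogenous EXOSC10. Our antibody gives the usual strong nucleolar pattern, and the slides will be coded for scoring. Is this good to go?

**Best answer:** Most people would ask about solvent effects, but your DMSO is matched, so it can't explain a difference between the arms.

I'd think more about trying to measure the loss of a signal when the protein supplying it lives mostly somewhere else. A heavily loaded compartment outshines small accumulations, and probably keeps much of the protein from reaching them. The uninhibited control can then look almost as blank as a successful inhibition.

Your vehicle dish is that control. Its EXOSC10 will be concentrated in nucleoli and its stripes hard to see, so you could find little difference from triptolide and wrongly decide that transcription is irrelevant.

Make the control vehicle plus 40 nM actinomycin D, added one hour before irradiation. This preferentially inhibits RNA polymerase I and lets EXOSC10 out into the nucleoplasm, giving prominent stripes. The arms need equivalent release, so I'd give the triptolide dishes the same pretreatment, adding triptolide or vehicle for the last 30 minutes. Compare their nucleolar staining without irradiation, check background γH2AX with actinomycin D alone, and irradiate one drug-free dish for reference.

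It may seem odd to put a transcription inhibitor in this control, and it works only because the dose is selective. At 8 µM, actinomycin D also inhibits polymerase II and impairs recruitment, as triptolide does. Stay at 40 nM, where ethynyl uridine labelling should confirm that the control's nucleoplasm is still transcribing.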